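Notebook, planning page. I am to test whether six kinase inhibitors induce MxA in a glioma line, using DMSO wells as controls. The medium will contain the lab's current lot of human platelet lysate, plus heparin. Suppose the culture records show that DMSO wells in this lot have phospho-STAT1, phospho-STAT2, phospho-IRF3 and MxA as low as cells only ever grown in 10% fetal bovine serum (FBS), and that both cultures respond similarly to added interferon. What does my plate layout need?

The lysate makes me pause. DBTRG-05MG cells in UltraGRO lysate with heparin show raised STAT1, STAT2 and IRF3 phosphorylation before anything is added, and dividing by vehicle conceals that. In that situation I would move to FBS. But those records make the comparison I need, for my cells and my lot. The baseline matches cultures never exposed to lysate, and the interferon response is similar, so my DMSO wells really are resting. I'll keep this medium, put matched DMSO wells on each plate, and report MxA induction relative to them.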